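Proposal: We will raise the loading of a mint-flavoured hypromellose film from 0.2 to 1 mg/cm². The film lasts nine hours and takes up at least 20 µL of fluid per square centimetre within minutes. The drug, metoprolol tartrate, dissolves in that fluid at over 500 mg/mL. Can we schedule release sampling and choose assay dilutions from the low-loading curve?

Review: A fivefold increase in a long-lived gel recalls a known failure. With amorphous, poorly soluble nanoparticles, heavier loading can reduce the mass released, probably because dissolved drug exceeds its solubility and precipitates inside. Samples diluted for a larger yield could then become unreadable.

That requires supersaturation. Here, the entire milligram in 20 µL makes only 50 mg/mL, less than a tenth of what the fluid can hold, so the drug will stay dissolved.

I support the usual schedule. Keep the same sampling times, expect roughly five times the concentration in the same medium volume, and dilute the samples accordingly. There is no reason to replace the matrix.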